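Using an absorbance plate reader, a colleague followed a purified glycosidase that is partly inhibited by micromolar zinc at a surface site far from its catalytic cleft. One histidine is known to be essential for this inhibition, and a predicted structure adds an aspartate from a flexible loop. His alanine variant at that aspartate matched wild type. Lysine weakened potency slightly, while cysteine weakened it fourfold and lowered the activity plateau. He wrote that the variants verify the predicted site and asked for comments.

Reopen the assignment on the strength of the alanine result. The enzyme is inhibited normally without that carboxylate, and a flexible loop is easy to model incorrectly. A site can sometimes spare a ligand, but the other variants don't show that this happened. Lysine's charge can act without contact, and cysteine may offer zinc a bond that the native enzyme never makes.

He should then work through the following steps.

1. Inspect models of different conformations for other possible ligands, noting each one's domain and exposure to solvent. Replace each with alanine.

2. Complete the original series with glutamate to probe side-chain length. Interpret only preparations that are properly folded and adequately active.

3. Measure initial rates from submicromolar to millimolar zinc. Run wild type alongside, plus a variant lacking the essential histidine to reveal low-affinity background inhibition.

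4. Divide each rate by its zinc-free value to obtain v/v0. Fit both a single component and v/v0 = f/(1 + [Zn]/K1) + (1 − f)/(1 + [Zn]/K2), in which f is the share inhibited through the high-affinity site and K1 and K2 are the high- and low-affinity IC50 values. If one component suffices, use the histidine control to distinguish a lost site from complete inhibition through it.

5. Tabulate K1 and f separately, because his cysteine variant appears to raise both. Neither change demonstrates coordination, and K1 is not a binding constant.

6. Pursue a zinc-bound structure and compare the candidates' distances to the metal. Begin any simulation without enforced zinc bonds, and treat a stable arrangement as suggestive at most.

Meanwhile, his report should call the side chain dispensable for inhibition and the contact doubtful. This caution rests on limited evidence, labs disagree, and buried or catalytic sites may differ. The new variants and the structure are how he can check it for this enzyme.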